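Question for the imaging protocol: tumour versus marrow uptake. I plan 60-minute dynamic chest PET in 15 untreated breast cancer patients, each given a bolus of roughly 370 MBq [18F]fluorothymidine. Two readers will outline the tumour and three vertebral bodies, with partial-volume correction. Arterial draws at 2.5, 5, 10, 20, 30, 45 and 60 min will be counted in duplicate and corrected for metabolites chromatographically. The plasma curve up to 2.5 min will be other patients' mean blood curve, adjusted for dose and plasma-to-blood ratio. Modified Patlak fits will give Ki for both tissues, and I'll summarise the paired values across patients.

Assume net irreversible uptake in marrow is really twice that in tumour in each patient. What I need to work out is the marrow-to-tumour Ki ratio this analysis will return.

The analysis should return a marrow-to-tumour Ki ratio of about 2, with some scatter between patients.

The approximation worth checking is the borrowed first 2.5 minutes of the plasma curve, since bolus shape and cardiac output differ between people. If that segment supplies roughly a third of the plasma integral over the fitted period and is wrong by 20% in a given patient, the integral is off by about 7%. That could shift the absolute Ki values by several percent.

To change the ratio, though, the error would have to affect marrow and tumour by different proportions. Both tissues are measured in the same scan and fitted against the same input. A wrong early area adds a fixed offset to the plasma integral at every later time, and the resulting error in each Patlak slope is proportional to that tissue's own Ki. Over a common fitting window, the two slopes therefore move by essentially the same percentage. For example, true values of 0.060 and 0.030 mL/min/mL that both read 5% low become 0.057 and 0.0285, which still gives 2. The fit also uses the later frames, after the tissues have equilibrated with plasma, so the exact shape of the peak matters little.

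From 2.5 minutes onward, the input comes from each patient's own arterial samples, with labelled glucuronide accounted for by chromatography. Partial-volume correction deals with the different sizes of tumours and vertebral bodies, while using two readers and three vertebrae reduces outlining noise.

I'll fit both tissues over the same time window, calculate the ratio within each patient, and report the geometric mean of the 15 ratios with its confidence interval. I expect it to lie close to 2.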